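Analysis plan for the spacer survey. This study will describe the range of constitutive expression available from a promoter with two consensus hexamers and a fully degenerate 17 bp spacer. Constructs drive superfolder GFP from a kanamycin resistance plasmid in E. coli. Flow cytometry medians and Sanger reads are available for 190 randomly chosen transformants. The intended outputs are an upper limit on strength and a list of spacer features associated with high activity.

Compare colony yield and sequence composition with low-activity and promoterless libraries before estimating either output. Random picking samples only viable transformants, and these may be a minority when promoters are nearly optimal. Their distribution can look normal despite a missing top end and a surplus of attenuating motifs.

The controls will be a 15 bp spacer library and the degenerate region without hexamers. All three libraries will be assembled in triplicate with matched DNA and competent cells. Survival will be estimated as test yield divided by control yield.

Sixty clones per control will be sequenced. Motif frequencies across all test clones will be compared with the promoterless set, which captures synthesis bias, and with 1/4^k for k fixed bases.

A yield deficit exceeding replicate variation, or enrichment over the controls, will be treated as evidence of selection. The highest value will then be reported as a lower bound, and enriched motifs will be tested in otherwise random libraries. Reduced translation will not count as a safeguard, since losses can persist without heavy protein synthesis.

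The effect is not established across vectors, so standard sampling statistics will apply if both comparisons agree with the controls.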